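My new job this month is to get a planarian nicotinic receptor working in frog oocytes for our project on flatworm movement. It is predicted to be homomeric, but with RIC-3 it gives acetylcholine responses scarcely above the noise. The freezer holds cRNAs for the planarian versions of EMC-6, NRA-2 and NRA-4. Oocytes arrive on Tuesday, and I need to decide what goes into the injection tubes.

Each candidate gets its own tube with receptor and RIC-3, including NRA-2 and NRA-4, although they supposedly work together. A fourth tube holds just receptor and RIC-3. One tube containing everything would be quicker, but individually useful helpers can extinguish a current when mixed, and I might wrongly discard all three. I will compare the groups together on day three, then recheck the strongest in a second batch. Any later combination must beat that group to stay. I am borrowing from limited nematode evidence, so my flatworm recordings will have to decide.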